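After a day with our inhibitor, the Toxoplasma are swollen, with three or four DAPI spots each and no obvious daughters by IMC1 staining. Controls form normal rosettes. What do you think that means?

My best bet is that daughter budding is blocked while growth and nuclear division continue. Toxoplasma can uncouple these cycles, giving swollen, multinucleate cells. That doesn't yet identify the target, and three or four spots after a day suggests the nuclear cycle may be slowed too.

I'd consider three possibilities:

- Buds never initiate. Stain for centrin and an early bud marker such as ISP1. Duplicated centrosomes without caps would fit, while too few centrosomes per nucleus would suggest a duplication defect.
- Buds start but cannot grow. Look for ISP1 caps with absent or disordered daughter microtubules. IMC3 shows daughters more clearly than IMC1, and oryzalin is a useful comparison for microtubule disruption.
- The spots aren't separate nuclei. They could be lobes, fragments or apicoplast DNA, so take z-stacks, include an apicoplast marker such as Cpn60, and compare total DAPI per parasite with G1 controls.

Next, let parasites invade before adding the drug, then fix at 6, 12 and 24 hours and score about 100 vacuoles per condition. Use doses near the EC50 and a few times higher, since the earliest defect at the lowest dose is the most informative. Include a washout to test whether budding recovers. If staining remains ambiguous, expansion microscopy or EM should reveal small, aborted buds.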